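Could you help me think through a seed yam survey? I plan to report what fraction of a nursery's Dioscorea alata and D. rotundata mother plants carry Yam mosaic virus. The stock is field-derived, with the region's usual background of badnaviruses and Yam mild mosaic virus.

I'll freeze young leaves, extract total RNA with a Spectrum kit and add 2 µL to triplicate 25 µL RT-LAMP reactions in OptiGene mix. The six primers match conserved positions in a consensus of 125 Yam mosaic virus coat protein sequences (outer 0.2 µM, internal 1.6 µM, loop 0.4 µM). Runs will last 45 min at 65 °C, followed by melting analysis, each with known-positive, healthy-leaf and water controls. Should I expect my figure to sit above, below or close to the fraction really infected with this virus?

The obvious expectation is that your figure will be close to the true fraction. RT-LAMP on purified RNA is sensitive, and mother plants that inherited Yam mosaic virus through the tuber are generally infected systemically, so young leaves should usually contain ample template.

What could undo this is the other viruses in the stock. If the primers also amplified one of them, a common background infection would inflate your figure, and clean healthy-leaf and water controls would not reveal it. For that to happen, though, the other virus would have to match most of your primer set. The four core primers must recognise six regions in the right order and spacing, and the loop primers add two more. Badnaviruses are unrelated DNA viruses, so neither their transcripts nor their copies integrated in the yam genome offer such a target. Yam mild mosaic virus is a fellow potyvirus, but it is a distinct species, and such species typically differ at roughly a quarter or more of their coat protein nucleotides. That means several mismatches at a typical binding site, which makes amplification at 65 °C very unlikely. Its presence in a mixed infection will not stop the real target from amplifying either.

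The same demand for matching could make you miss an unusual Yam mosaic virus isolate, but choosing conserved positions across 125 sequences should keep such misses uncommon, and LAMP often tolerates an isolated mismatch away from the critical primer ends.

The straightforward expectation therefore holds. Count a plant as positive when its replicates amplify with a melting peak matching the known positive, in a run with clean negative controls. Your figure should sit close to the fraction really infected with Yam mosaic virus in both yam species.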